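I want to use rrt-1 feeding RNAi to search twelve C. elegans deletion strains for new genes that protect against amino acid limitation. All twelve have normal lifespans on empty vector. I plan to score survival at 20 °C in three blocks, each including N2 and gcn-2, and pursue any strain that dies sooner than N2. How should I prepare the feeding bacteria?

Generally frail strains would ordinarily raise fears of false hits, but your normal control lifespans answer that. I would think instead about missed hits, because you are sorting animals by how well they endure losing something they cannot live without. Protective genes probably help only while that loss is incomplete, so an overwhelming challenge makes everyone look alike.

With this synthetase clone, standard induction at 1 mM IPTG kills N2 and gcn-2 equally fast. You could discard exactly the genes you are looking for.

Titrate for partial knockdown before making a large batch. Induce cultures with 0.1, 0.25 and 1 mM IPTG for a fixed three hours, equalize their density, and initially match plate IPTG to the culture. Feed N2 and gcn-2 from late L4. Choose a dose, probably near 0.25 mM, at which N2 loses about 15–20% of its lifespan and gcn-2 loses clearly more. Screen at that dose, with identically induced empty vector, and accept negatives only from blocks in which those two reference strains separate.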